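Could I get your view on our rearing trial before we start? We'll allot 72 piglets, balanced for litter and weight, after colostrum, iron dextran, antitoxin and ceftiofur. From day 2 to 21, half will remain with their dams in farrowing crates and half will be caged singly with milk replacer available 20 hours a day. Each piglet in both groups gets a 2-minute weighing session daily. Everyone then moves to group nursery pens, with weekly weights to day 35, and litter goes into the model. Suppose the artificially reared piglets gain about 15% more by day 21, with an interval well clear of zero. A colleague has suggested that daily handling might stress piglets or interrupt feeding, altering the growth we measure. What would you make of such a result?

Let me think about what handling would have to do to produce that gap. Both groups get the same daily session, so any general cost of being picked up and weighed falls on both. To create a 15% advantage, it would have to hold back the sow-reared piglets much more than the caged ones.

There is a possible route, because a suckling piglet can miss a milk letdown, whereas a caged piglet can simply drink when it goes back. But sows nurse roughly hourly, so even missing a feed every single day would cost only around 4 to 5% of feeds. A two-minute absence will overlap a nursing on only a small fraction of days, which puts the likely loss well below that. As for stress, a brief weighing causes a short-lived response, and piglets tend to get used to a daily routine. I can't see either effect approaching the size of your difference.

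Meanwhile, there is a good biological reason for the result. A sow's milk output increasingly limits her piglets' growth from about the second week, while a piglet with replacer available for 20 hours a day and no competitors can drink close to appetite. You have balanced litter and starting weight, given everyone the same colostrum and early treatments, and accounted for litter in the model, so the comparison is a fair one. It compares the two systems as a whole, with diet, housing and separation from the dam taken together, and the nursery weights will tell you whether the lead lasts to day 35.

I would keep the daily weighing as planned and take the result at face value: under your conditions, artificial rearing increased weight gain to day 21 by about 15% over leaving piglets with their dams.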